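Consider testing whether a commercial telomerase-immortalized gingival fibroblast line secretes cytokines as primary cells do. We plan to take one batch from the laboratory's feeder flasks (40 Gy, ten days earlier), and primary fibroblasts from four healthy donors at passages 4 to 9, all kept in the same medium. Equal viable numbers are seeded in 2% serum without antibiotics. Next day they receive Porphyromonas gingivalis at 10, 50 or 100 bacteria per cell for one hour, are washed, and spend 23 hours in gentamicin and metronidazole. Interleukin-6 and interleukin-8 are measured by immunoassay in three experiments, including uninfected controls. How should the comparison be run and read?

The history of your immortalized cells matters most here. A dose of 40 Gy produces roughly 1,500 double-strand breaks per cell and leaves fibroblasts alive but permanently arrested. Telomerase does not prevent this damage-induced senescence. The accompanying secretory phenotype develops over roughly four to ten days, so it should be established when you seed, and interleukin-6 and interleukin-8 are among its main products.

Their secretion commonly rises severalfold to tens of times, which could match or exceed both donor variation and the response to a one-hour infection. Seeding equal viable numbers won't correct this, because senescent cells count as viable, and they keep secreting after a medium change. Uninfected controls will reveal the raised baseline, but subtracting it won't restore the normal response, since the same inflammatory pathways are already active.

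A single batch could also have drifted, but that effect is probably much smaller, and a second feeder batch would simply reproduce the irradiation effect.

As planned, you will probably see higher basal cytokines in the line, possibly with a smaller fold response to bacteria, and you could not attribute either to immortalization. Run the comparison with unirradiated, proliferating cells, ideally from a fresh early-passage vial, at the same confluence as the primaries. Normalise to cell number at harvest, then compare baseline secretion and the dose response with the range across your four donors. If the feeders themselves interest you, include them as a separate group alongside primaries given 40 Gy ten days earlier.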